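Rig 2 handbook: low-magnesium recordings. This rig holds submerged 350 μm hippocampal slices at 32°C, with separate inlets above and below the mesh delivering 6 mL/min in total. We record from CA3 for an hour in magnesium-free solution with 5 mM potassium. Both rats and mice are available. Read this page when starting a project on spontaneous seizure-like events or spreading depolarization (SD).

1. Name your target event before ordering animals, because species and chamber largely settle what you get.
2. For SD, order mice and open both inlets. Expect it in roughly four slices out of five, but only one in five with the upper inlet alone.
3. With rats, study seizure-like events, which appear in about three slices out of four. Even weanlings with both inlets running seldom, if ever, give SD.
4. Run a few untreated slices before fixing group sizes, because these rates have had little independent confirmation.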